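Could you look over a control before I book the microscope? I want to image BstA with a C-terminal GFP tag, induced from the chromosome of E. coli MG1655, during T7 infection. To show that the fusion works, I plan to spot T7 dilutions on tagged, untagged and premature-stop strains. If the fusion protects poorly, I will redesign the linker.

Poor protection on a lawn would not be enough reason to rebuild it. In E. coli, induced BstA often protects better when you measure phage growth in broth, so run that beside your spots.

Start three independent cultures per strain, and make sure expression by itself does not slow them. Dilute stationary cells to OD600 0.4 in LB and induce for 15 minutes at 37°C. Infect 0.2 mL with T7 at a final 100–1000 PFU/mL and shake at 37°C for 2–4 hours. Stop with 20 μL of chloroform, vortex, centrifuge, and titer on a sensitive strain without BstA.

Calculate output over input for each tube, then see how far each construct lowers that ratio relative to the stop control. T7 is fast, so cut the time or dose if the control has plateaued. The untagged strain tells you whether BstA restricts this phage and what full activity looks like in each assay.

If the untagged protein protects and the fusion performs comparably, keep the linker and book the microscope, even if both look modest on plates.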